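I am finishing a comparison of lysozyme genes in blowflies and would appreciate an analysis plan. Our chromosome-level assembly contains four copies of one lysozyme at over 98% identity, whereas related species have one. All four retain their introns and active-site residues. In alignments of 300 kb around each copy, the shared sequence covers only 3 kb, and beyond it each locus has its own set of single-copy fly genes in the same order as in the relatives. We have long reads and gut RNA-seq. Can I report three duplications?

A hasty report would treat three extra gene models as three dated duplication events, before checking the loci or the tree. Your interpretation is probably right, though, and it needs only the standard support.

Near-identical genes can mislead more seriously when they are passengers in a large DNA virus integrated many times. Introns and active sites do not exclude that origin. The warning sign is shared sequence continuing through neighboring genes, because the whole virus is the repeated unit. Your shared sequence ends after 3 kb and gives way to different, conserved fly neighborhoods. These are small duplicated segments in ordinary host DNA, so no viral reconstruction is called for.

1. Confirm each locus with long reads that cross the entire 3 kb and anchor on both sides. Compare depth with nearby single-copy genes. The distinct neighborhoods already argue against allelic copies, but reads lacking the segment would reveal a heterozygous insertion.

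2. Check exon boundaries against the RNA-seq. Attribute expression to a particular copy only where reads cover distinguishing bases.

3. Search every species' assembly with the same protein queries and thresholds, so that missed annotations do not look like absences. List pseudogenes separately.

4. Identify the likely parent copy by finding which locus shares its neighbors with the single gene in the relatives. Verify that the other three sites are empty in those species.

5. Align the shared segments, build a tree and reconcile it with the species tree. Collapse weak branches, since sequences this similar may not resolve the order of events.

6. Look for gene conversion tracts before using divergence to estimate ages, because conversion makes duplicates appear younger.

If the reads support all four loci and the three additional sites are specific to your species, report four host paralogs and three inferred duplications.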